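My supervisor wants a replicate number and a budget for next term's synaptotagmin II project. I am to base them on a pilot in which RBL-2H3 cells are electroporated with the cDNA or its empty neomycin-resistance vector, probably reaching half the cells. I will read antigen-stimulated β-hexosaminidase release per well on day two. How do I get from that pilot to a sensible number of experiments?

The required number scales roughly with variance divided by the squared effect. Halving the visible effect would thus quadruple my budget at the same noise, and a half-transfected pilot might show almost nothing. I should settle the culture protocol before calculating power.

A day of G418 enriches these cells to about 90% expressers and brings out Munc13-4's otherwise faint effect on release. I can reasonably hope for the same with synaptotagmin II.

After confirming mammalian resistance on both plasmids, I will electroporate at least twice the normal cell number. Both groups will get 0.6 mg/ml G418 between hours 24 and 48, and I will assay matched counts of live survivors, including spontaneous-release wells. Yield is uncertain, so I will record it for costing.

Could I just multiply an unselected effect by 0.9/0.5? No, because improved purity is only the likely explanation, and expression per cell may change as well.

I will run several independent selected pilots, use their variability and a conservative effect estimate, and budget for that same protocol.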